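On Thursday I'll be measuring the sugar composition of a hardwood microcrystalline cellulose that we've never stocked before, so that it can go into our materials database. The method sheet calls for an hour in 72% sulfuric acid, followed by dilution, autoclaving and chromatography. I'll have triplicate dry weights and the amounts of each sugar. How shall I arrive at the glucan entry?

I won't normalise straight away, since that would hide undissolved glucan. An hour leaves at least one Emcocel HD90 batch partly solid, and mine is untested. I'll include Avicel PH-101, centrifuge to look for residue, and compare dry weight with hexose masses × 0.90 plus pentose masses × 0.88. If there's no residue and recovery matches Avicel's within scatter, the hour stays. Otherwise, I'll ball-mill and swell for four hours at room temperature. I'll enter that result if glucose climbs without other sugars dropping, and record any mass still missing.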